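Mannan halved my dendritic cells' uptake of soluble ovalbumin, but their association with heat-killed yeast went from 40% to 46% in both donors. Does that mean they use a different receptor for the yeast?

Quite possibly, but this doesn't establish it. Ovalbumin uptake depends heavily on the mannose receptor, whereas heat killing exposes yeast beta-glucan, making Dectin-1 the likeliest candidate. Mannose receptors could still contribute redundantly, or mannan may compete well with a soluble ligand but poorly with a dense yeast surface. I'd treat 40% versus 46% in two donors as no inhibition rather than enhancement.

Next, preincubate for 30 minutes with mannan, blocking anti-Dectin-1 (about 10 µg/mL), both, or an isotype control. Laminarin is a cheaper alternative, though batches vary. If binding persists, try blocking anti-CD206 before ruling out the mannose receptor. Use serum-free medium, since opsonisation lets complement and Fc receptors bypass the block, and try 15 to 30 minutes with a few yeast per cell to avoid saturation.

Association also includes surface binding, so add a 4°C control and distinguish external yeast by counterstaining, or by trypan blue quenching if they're FITC labelled.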